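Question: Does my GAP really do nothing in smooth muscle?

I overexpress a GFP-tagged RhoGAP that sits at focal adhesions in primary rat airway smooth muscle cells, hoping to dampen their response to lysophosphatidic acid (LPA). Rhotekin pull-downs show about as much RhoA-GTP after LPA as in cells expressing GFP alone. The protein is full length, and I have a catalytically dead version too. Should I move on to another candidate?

Best answer: Most people would try a G-LISA next, but that also averages the whole cell. A GAP can suppress Rho at the basal membrane while the total stays high, as DLC1 can in primary endothelium. That evidence is limited and may not extend to muscle, so test your own cells before dropping the candidate.

Express dT-2xrGBD, a red sensor that moves to endogenous Rho-GTP, with GFP, your GAP or the dead version. Plate at matched density on fibronectin-coated glass. Use total internal reflection fluorescence (TIRF) microscopy, because the sensor relocates without brightening and you need to isolate the bottom membrane.

Start with frames every 10 seconds, for 3 minutes before LPA and 12 afterward. Divide each footprint's background-subtracted mean intensity by its pre-LPA average. Let a pilot set your comparison time and sample size, then run at least three independent experiments. Contraction also alters TIRF intensity, so track footprints and check vehicle and an inert membrane marker.

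If both controls rise while the GAP trace flattens, your candidate inhibits basal Rho despite the unchanged pull-down.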